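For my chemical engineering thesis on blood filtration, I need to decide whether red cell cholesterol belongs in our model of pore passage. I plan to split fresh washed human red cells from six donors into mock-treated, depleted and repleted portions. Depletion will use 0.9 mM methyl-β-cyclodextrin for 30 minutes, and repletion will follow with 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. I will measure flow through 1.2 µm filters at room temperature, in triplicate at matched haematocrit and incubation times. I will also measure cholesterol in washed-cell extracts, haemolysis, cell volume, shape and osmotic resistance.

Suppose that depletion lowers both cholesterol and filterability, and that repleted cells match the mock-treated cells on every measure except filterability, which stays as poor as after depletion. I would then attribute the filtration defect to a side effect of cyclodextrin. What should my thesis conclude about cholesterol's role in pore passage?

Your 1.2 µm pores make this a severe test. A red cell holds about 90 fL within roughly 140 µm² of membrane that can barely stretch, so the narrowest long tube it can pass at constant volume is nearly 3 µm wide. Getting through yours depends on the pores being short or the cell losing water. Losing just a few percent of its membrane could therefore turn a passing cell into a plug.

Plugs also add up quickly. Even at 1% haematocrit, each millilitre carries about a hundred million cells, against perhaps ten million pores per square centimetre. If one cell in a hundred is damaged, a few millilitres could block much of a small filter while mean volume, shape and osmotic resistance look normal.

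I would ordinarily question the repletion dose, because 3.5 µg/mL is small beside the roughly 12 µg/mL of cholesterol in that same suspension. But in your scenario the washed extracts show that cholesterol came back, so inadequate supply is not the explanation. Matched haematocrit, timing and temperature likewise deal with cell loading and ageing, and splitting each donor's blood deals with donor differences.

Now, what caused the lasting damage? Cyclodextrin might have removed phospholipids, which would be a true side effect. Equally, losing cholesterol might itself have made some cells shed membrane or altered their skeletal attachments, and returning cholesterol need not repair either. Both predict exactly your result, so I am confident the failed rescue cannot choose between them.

Both explanations, though, assume that the cholesterol itself is back to normal. Have you shown that? Dissolving a membrane for an assay erases any information about where its lipids sat. Cholesterol may be concentrated in patches, and a cell with a curved rim and a dimpled centre need not carry them evenly. Returning the right amount might leave some patches unformed, which could matter in so tight a squeeze without changing resting shape or volume. Another cyclodextrin control would not reveal that.

The addition I would make is live confocal imaging of all three portions with a cholesterol probe that does not lyse cells. Compare the number and position of enriched domains, keeping temperature and attachment to the coverslip the same throughout. Call the repletion complete only if that pattern recovers along with the content.

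Your thesis should say that total cholesterol alone does not predict passage in these treated cells, while a role for its organization remains untested. The failed rescue justifies neither blaming the reagent nor ruling cholesterol out of the model.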